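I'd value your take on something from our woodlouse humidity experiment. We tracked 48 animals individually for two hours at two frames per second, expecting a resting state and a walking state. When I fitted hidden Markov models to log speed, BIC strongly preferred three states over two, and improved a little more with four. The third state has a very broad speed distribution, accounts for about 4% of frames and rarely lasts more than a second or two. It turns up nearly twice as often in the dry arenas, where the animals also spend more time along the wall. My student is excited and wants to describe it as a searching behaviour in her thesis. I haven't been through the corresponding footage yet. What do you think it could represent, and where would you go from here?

My best bet is tracking error near the wall, where shadows, reflections and climbing make the centroid jump. That would also explain the excess in dry arenas. Gaussian emissions tolerate outliers poorly, even on log speed, so a broad, brief state often forms to collect them. It could instead collect starts and stops, or be real wall probing. BIC often favours extra states with this many correlated frames, so I wouldn't call it searching yet.

1. Watch about 20 episodes per treatment with the centroid overlaid, ideally blind to treatment, alongside ordinary walking clips.
2. Compare the state's frequency between treatments at matched wall distances. If the difference disappears, wall use probably explains it.
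3. If the centroid jumps, fix the segmentation and refit. If episodes merely bridge rest and walking, keep two states.
4. Refit with Student's t emissions (five degrees of freedom, shared variance). If the third state disappears, it was probably collecting outliers, though only the footage can show whether they are real movements.

If your student sees something repeatable, she can define and score it, using animals as replicates. The wall preference is worth reporting regardless.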